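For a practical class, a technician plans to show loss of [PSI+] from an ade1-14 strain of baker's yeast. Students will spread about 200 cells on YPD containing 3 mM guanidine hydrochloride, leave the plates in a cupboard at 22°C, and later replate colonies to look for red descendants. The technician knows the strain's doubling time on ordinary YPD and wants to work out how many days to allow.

Guanidine stops Hsp104 from making new prion seeds, and division shares out the existing ones. With complete inhibition, n seeds become an average of n / 2^g per cell after g generations. Since g = time / doubling time, curing depends on growth during treatment.

The ordinary doubling time cannot be substituted here. Though nearly innocuous at 30°C, 3 mM can arrest yeast at 22°C, particularly when thinly plated. Then g stays near zero however long the class waits. Such failure would not show that growth requires Hsp104, because guanidine has other effects.

The simplest remedy is a 30°C incubator. Failing that, rehearse in the cupboard with 200 cells per plate on 0, 0.5, 1, 2 and 3 mM, keeping duplicates at 30°C. Follow colony appearance and choose the strongest dose that consistently gives colonies.

The formula also assumed complete inhibition, which no tolerated dose is known to guarantee at 22°C. Replate treated and untreated colonies without drug, compare their red fractions, and schedule the class only from a rehearsal that actually cures.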